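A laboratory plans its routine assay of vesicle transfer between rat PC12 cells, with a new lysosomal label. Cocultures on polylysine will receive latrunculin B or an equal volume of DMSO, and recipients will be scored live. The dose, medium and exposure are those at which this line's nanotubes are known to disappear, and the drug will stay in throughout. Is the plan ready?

Solvent effects are the first concern, and the equal DMSO in both arms deals with them.

A subtler issue arises whenever an inhibitor of one component serves as a control for a whole structure. The control fails if the cells can keep that structure without the component. Dictyostelium does so: 10 µM latrunculin B increases its nanotubes about 25-fold, possibly through microtubule support, and a tube-free control there calls for 50 µM cytochalasin D.

For that problem to arise, tubes must exist in the presence of the drug. Latrunculins often suppress them in mammalian cells, and for this line under these conditions, their disappearance is already known. The laboratory is relying on loss of the tubes themselves, and has no need to infer it from cell shape or actin staining. It should run the assay as written, with latrunculin B as the nanotube-free arm, and subtract that arm from vehicle as usual.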